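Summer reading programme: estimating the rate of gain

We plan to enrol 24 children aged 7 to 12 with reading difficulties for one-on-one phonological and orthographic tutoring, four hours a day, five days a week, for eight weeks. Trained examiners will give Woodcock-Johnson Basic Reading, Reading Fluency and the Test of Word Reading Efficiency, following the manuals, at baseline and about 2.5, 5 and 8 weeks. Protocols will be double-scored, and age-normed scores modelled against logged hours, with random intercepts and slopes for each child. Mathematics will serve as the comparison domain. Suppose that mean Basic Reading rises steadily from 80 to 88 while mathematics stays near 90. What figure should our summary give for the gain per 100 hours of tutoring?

I'll trace the number from the tutoring room. Four hours a day for forty days gives 160 hours, and logging them keeps absences out of the denominator. The child's skill then becomes correct answers, which become an age-normed score, so ordinary maturation is already largely subtracted.

Could familiarity with the test enter along the way? Basic Reading asks children to read words and decode nonwords, and standard administration gives no corrective feedback on scored items. Seeing an undecodable word again does little to teach it. I'd roughly allow a point or two, mostly at the first retest, with the timed tests more susceptible. That fits poorly with eight points accumulating steadily. Flat mathematics also argues against general test familiarity, though it can't exclude reading-specific practice.

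Could low baseline scores simply rebound? This composite is highly reliable, so regression to the mean should be small, and it too would appear mainly in the first interval.

I'd report about 5 Basic Reading standard-score points per 100 hours, from 8 points over 160 hours, using the model's slope and confidence interval if attendance fell short. I'd describe it as the gain observed during tutoring, since there is no untutored group.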